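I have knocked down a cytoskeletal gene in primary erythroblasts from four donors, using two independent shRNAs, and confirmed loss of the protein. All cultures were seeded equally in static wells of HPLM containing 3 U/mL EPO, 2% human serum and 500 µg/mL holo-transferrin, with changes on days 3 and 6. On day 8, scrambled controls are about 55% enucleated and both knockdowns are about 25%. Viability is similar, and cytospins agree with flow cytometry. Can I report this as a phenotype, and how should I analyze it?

Yes, you can. A figure near 25% calls the culture conditions into question when the base is Iscove's medium, which can hold healthy cells at about that level on day 8 despite added plasma. Your cells are already in human plasma-like medium with all the supplements they need, and your controls perform as expected there. No comparison of media is needed.

Proceed with an ordinary paired analysis. Treat each donor as one biological replicate, averaging any duplicate wells. Compare each shRNA with the same donor's scrambled control, plot the pairs, and give the mean difference with a confidence interval. Use identical gates throughout, and leave free nuclei out of the counts.

Alongside the percentages, show reticulocytes per input cell, calculated as the viable count times the enucleated fraction, divided by the number plated. Look through your existing cytospins to see whether the nucleated cells are immature or have stalled just before extrusion.

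State that knockdown reduces enucleation at day 8, and name the medium. A later sample would help distinguish a delay from a lasting block.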